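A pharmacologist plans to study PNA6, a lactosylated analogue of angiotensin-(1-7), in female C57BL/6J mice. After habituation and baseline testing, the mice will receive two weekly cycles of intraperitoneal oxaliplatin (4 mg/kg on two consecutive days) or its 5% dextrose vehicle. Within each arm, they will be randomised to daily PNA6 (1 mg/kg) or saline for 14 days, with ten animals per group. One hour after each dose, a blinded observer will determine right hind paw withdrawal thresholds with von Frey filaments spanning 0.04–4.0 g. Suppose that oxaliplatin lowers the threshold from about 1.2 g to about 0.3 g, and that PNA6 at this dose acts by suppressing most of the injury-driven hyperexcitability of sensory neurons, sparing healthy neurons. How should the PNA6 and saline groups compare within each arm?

Let's draw four groups and ask what sets the threshold in each. With dextrose, we have healthy sensory neurons and withdrawal at about 1.2 g. With oxaliplatin, hyperexcitable neurons trigger withdrawal at about 0.3 g. If PNA6 removes most of that excess excitability and spares normal signalling, it has something to act on only in the oxaliplatin arm.

We should consider whether poor coordination could mimic relief, since the test requires a movement. It would take substantial weakness or sedation to raise a simple withdrawal threshold threefold, and neither the stated mechanism nor the angiotensin-(1-7) parent gives us reason to expect that. Such impairment should also raise thresholds in the dextrose mice given PNA6. With filaments extending to 4 g, we have room to see that rise, so the design already provides a useful check.

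We might also wonder whether daily testing shifts the thresholds through learning or sensitisation. It can cause modest drift, but the mice are habituated and all groups are tested equally, so it should not create a selective drug effect of this size.

In the oxaliplatin arm, then, we expect saline mice to fall to about 0.3 g and PNA6 mice to sit clearly higher, most of the way back to baseline. A rough estimate is 0.8–1.1 g, since excitability need not map linearly onto force. In the dextrose arm, both groups should stay near 1.2 g. Because we test one hour after each dose, this would show relief of mechanical hypersensitivity during treatment, without establishing lasting nerve protection.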